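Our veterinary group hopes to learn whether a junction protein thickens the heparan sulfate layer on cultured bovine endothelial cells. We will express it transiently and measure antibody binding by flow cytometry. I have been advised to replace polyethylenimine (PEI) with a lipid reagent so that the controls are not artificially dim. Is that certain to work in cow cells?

It is not certain, but make the switch. In cultured human cells, PEI lowers surface heparan sulfate staining, allowing a protein to beat matched controls without producing more than normal. Leaving PEI out removes its contribution whether it acts by uptake or by hiding the chains. What remains unsettled is whether lipid delivery leaves bovine endothelium undisturbed, since the evidence that Lipofectamine preserves staining is bench observation in human cells.

You can answer that within the experiment. Transfect construct and empty vector with Lipofectamine, and leave a third group alone. Label suspensions in PBS plus 1% BSA with 10E4 (10 μg/mL, 30 minutes, 4 °C) and then FITC anti-mouse IgM. Run secondary-only controls, read at least 20,000 live cells per tube, and verify expression separately.

The working expectation is that vector will match the untouched group, whereas a dimmer vector would mean that delivery itself lowers staining. Credit the junction protein with an increase only when its Lipofectamine sample exceeds both groups.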